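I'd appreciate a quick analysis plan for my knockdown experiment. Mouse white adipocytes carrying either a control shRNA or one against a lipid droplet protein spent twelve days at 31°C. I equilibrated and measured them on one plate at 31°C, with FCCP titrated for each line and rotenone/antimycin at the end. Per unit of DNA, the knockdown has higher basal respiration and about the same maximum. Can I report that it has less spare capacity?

Your cells were measured at the temperature they had adapted to, and that settles the approach. Matching maxima can mislead when adipocytes adapted to 31°C are warmed to 37°C for the assay, which can conceal a higher ceiling. Yours were never warmed, so use the ordinary analysis.

Remove each well's rotenone/antimycin rate, calculate maximal minus basal respiration, and compare the lines across independent cultures, with confidence intervals. If the difference holds, report that the knockdown raises basal respiration and reduces spare capacity at 31°C. You need no additional assay temperature.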